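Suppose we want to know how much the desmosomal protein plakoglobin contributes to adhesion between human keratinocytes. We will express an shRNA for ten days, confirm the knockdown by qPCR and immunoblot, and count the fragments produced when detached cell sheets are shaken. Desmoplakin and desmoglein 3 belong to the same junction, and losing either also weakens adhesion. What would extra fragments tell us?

Fragment counts reflect the whole junction. To a first approximation,

change in adhesion = aΔP + bΔD + cΔG,

where P, D and G are the amounts of plakoglobin, desmoplakin and desmoglein 3. Crediting everything to plakoglobin sets ΔD and ΔG to zero, and confirming the knockdown tests neither.

Such terms can be large. In fly larval motor neurons, Rbp RNAi removes about half the mRNA of its partner unc-13 and two-thirds of active-zone Unc-13A. The components may be jointly regulated, or the RNAi lines may have off-target effects. Whether this keratinocyte hairpin behaves similarly has to be measured.

Therefore, quantify all three transcripts and an unrelated one by efficiency-corrected qPCR against stable references, comparing with a control hairpin in the same vector. Use enough independent transductions to resolve a 30–50% loss. Accept a transcript as preserved only when its confidence interval rules out a meaningful decrease. Since the equation concerns proteins, also stain both partners at cell borders.

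If both hold, take plakoglobin as the leading explanation. If either drops, report the fragmentation as the effect of a combined perturbation.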